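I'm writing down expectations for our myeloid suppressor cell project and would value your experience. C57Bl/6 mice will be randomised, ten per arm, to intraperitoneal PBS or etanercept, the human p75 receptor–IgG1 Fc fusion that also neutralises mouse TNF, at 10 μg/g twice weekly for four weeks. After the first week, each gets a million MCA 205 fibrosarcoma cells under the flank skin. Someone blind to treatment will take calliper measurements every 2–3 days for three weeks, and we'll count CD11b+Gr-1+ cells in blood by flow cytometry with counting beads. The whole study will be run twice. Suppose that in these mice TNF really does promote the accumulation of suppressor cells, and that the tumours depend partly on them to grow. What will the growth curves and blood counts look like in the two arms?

The human Fc catches my eye, since PBS doesn't control for it. Could it shift growth by itself? Roughly 200 μg per dose is modest beside the mouse's own milligrams of IgG, and it isn't targeted at a tumour antigen, so I'd expect little Fc receptor effect. Antibodies against etanercept could develop, but would mainly weaken late blockade and narrow the gap.

So I expect tumours in both arms, with the curves overlapping early and then separating as the etanercept group grows more slowly, finishing smaller at three weeks. Blood CD11b+Gr-1+ counts should climb with PBS and rise less with etanercept, probably remaining above tumour-free levels. Both runs should show that pattern.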